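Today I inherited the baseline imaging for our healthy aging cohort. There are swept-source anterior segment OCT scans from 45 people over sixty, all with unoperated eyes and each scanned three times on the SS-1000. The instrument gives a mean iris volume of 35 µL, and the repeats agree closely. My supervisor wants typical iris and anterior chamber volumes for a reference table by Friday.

Agreement cannot reassure me, because the software can clip the same tissue every time. Pigment hides the iris root, and the pupil edge blends into the lens. Our 35 µL is probably nearer 38 or 38.5, although the chamber should be only about 1% high. On each slice I will extend the iris to the ciliary body junction first, then to the pupil edge, and fix the remaining borders. Once a colleague has checked them, I will recalculate both volumes. Anything unfinished on Friday gets 3-3.5 µL added to the iris and is marked as an estimate.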